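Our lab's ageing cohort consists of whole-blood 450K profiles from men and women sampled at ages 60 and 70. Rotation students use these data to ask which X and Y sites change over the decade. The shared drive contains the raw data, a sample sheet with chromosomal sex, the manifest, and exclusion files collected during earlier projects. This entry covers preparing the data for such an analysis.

1. Use the manifest to count each file's unique probes by chromosome before applying it. Overall removal rates do not predict X losses. Chen 2013, for instance, lists cross-reactive probes on X and Y but polymorphic probes on neither.

2. If a polymorphism file shows zero on X, use a recent one with X entries, because that zero means X was not covered. Prefer one that screens the last five bases and extension site. Few or no Y entries are normal.

3. Filter at minor allele frequency above 1% and look for about 150–180 X removals. Inspect intensities for participants from underrepresented populations, whose variants may be unlisted.

4. Verify the cross-reactive file independently, since shared authorship does not guarantee shared coverage. Around a thousand X probes and 150 Y probes should go.

5. Restrict Y detection and variability checks to Y carriers, because everyone else contributes only background.

6. Log versions, thresholds and each step's losses by chromosome, so that a filter that removed nothing, or nearly everything, gets investigated.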